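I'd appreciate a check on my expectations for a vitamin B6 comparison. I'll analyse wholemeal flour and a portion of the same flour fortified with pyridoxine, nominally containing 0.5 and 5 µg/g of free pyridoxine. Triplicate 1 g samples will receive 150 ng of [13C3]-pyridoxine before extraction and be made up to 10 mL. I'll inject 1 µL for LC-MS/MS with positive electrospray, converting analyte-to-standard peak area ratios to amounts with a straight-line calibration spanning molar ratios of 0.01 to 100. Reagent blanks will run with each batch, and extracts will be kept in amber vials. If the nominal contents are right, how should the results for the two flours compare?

Let's first place the samples on the calibration. We have 500 or 5,000 ng of pyridoxine against 150 ng of standard, giving molar ratios of about 3.4 and 34. Both are inside the range, but they sit at different points, so any curvature would not cancel between them.

What could bend the line? Natural heavy isotopes put a little pyridoxine into the standard's channel, three mass units higher. For this small molecule, we can estimate that contribution at roughly 0.03–0.07%, depending on the transition. That inflates the standard signal by about 1–2% in the fortified flour and a tenth of that in the plain flour. We are also injecting only about 50 and 500 pg, so severe detector saturation is unlikely. An unweighted fit could let the top calibrators distort the intercept, but that mainly harms ratios near 0.01, well below ours. Weighting the fit and checking calibrators near 3 and 30 should leave errors of only a few percent.

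Next we ask what differs between flour and calibrant. Flour causes extraction losses and ion suppression, but the carbon-13 standard goes in before extraction and co-elutes with the analyte, so it tracks both once equilibrated. Wholemeal also contains pyridoxine glucoside, which the standard cannot correct for if it is converted to free pyridoxine. That would add the same amount to both flours and compress the ratio: an extra 0.5 µg/g would give 5.5-fold. However, we have no acid or enzymatic hydrolysis described, and the intact glucoside is normally separable by chromatography, so we have no particular reason to expect such an addition.

We should therefore find about 0.5 and 5 µg/g, with the fortified flour roughly ten times higher, a difference of 4.5 µg/g. The extracts should contain about 50 and 500 ng/mL, and the straight-line calibration should be adequate for this comparison.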